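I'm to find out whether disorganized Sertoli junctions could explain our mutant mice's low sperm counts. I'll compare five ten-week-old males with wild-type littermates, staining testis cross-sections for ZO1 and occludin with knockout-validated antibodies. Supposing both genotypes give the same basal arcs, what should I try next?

Nonspecific staining would be the usual worry, but the validation covers that. What bothers me is that I'd be inferring a finished structure from the arrival of its parts. When success has several requirements, testing one passes everything that fails the others. Pseudomonas colonies can clear milk agar with one enzyme while lacking a second that they need to grow on milk protein.

My arcs are those cleared patches, and linking up is the untested requirement. I could drop a correct hypothesis. Sections cut the mesh edge-on, and ZO1 and occludin can colocalize basally even when it's in pieces.

So next I'll look at whole tubules from the surface. I'll tease them from fresh testes, give them five minutes in 1 mg/ml collagenase, fix, and stain for ZO1. Then I'll project confocal stacks, omitting the far wall, and look for broken cell outlines. Breaks will count only if littermate tubules processed alongside show a connected network.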